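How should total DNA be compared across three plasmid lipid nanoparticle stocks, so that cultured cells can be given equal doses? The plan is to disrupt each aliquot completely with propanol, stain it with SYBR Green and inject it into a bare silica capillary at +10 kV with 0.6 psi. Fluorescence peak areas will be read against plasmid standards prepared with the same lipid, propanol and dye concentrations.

Keep normal polarity and read total DNA from the standards as planned. The reasoning follows from what reaches the detector.

A peak collects fluorescence from everything stained that arrives at that moment. With intact particles at these settings, free plasmid arrives with the main particle peak, at least in the qualitative traces available for one plasmid. That area then has two contributions:

Area = a × free DNA + b × encapsulated DNA.

The response factors a and b differ, as the rise in fluorescence on disruption shows. One area cannot give two unknowns, which is why a free DNA measurement calls for suppressed electroosmotic flow and reversed polarity to pull the contributions apart.

Here, every aliquot is completely disrupted before injection. The encapsulated term is zero, and all the DNA is released, leaving:

Area = a × total DNA.

Standards in the same matrix supply a. Subtract the blank, divide the area by the calibration slope and multiply by the dilution factor. Stay within the linear range, and use those concentrations to set equal doses.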